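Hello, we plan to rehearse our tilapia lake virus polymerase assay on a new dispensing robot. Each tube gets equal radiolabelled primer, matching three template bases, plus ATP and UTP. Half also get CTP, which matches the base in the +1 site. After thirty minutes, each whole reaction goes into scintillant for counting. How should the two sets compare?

They should match. You are adding a second claimant for a single site, which often costs the weaker one its place. Enzymes anchored together on yeast fat droplets can underperform in that way, probably for lack of surface.

With this polymerase, a primer pairing beyond the +1 base extends weakly until CTP arrives and then fails, probably because CTP takes the site. That may well happen in your tubes, and it would matter if you were measuring extended primer.

But you are counting everything, with no separation. A labelled primer carries the same radioactivity whether it is extended or untouched, so the winner cannot change your totals. Keep the primer and both mixes, count as planned, and use the scatter among tubes to judge the robot.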